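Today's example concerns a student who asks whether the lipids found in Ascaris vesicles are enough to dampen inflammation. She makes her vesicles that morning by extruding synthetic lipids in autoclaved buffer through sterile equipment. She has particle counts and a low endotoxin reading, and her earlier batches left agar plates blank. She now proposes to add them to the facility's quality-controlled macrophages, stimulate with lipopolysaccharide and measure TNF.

The words a specialist would pick out are "synthetic lipids in autoclaved buffer". No worm or culture medium has touched these particles.

Why does that matter? When we collect vesicles from worms taken out of an intestine, mycoplasma can come along, persist through the customary antibiotics and purify with the product. Neither ordinary plates nor endotoxin tests reveal it. Such cultures call for ciprofloxacin from the first wash onward and a dedicated test of each harvest. Our student has no worm culture to treat, so her checks suit her material and she should proceed.

She sets up untreated cells, lipopolysaccharide alone, vesicles alone and the two together across several particle doses. She includes buffer passed through the same extruder, plus vesicles of an unrelated lipid composition to check specificity. She works out endotoxin exposure by multiplying the stock reading by the share of the well volume she adds. Then she measures TNF alongside viability, so that dead cells are not mistaken for suppressed ones, and interprets the result in the ordinary way.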